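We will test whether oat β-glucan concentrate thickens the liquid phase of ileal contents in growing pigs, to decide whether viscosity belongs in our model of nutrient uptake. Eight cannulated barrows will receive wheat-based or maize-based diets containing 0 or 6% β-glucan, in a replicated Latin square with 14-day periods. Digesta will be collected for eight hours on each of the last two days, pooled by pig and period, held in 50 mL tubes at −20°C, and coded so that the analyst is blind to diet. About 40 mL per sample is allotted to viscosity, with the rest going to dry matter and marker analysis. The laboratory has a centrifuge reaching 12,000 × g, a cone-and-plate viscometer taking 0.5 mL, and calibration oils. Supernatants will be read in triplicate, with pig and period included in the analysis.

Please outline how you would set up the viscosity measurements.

The Latin square deals with pig and period differences, 14 days should make carryover small, and 40 mL ought to yield ample supernatant for triplicate readings. My main concern is storage at −20°C. Although every tube is treated alike, only the supplemented digesta contain much oat β-glucan, which can aggregate or form a gel during freezing and thawing. The centrifuge would then remove the very polymer that had thickened the liquid, while the controls would have much less to lose. The result could be a precise, blinded underestimate that wrongly excludes viscosity from the model. The size of the loss is uncertain, as it depends on concentration and molecular weight, and reheating could dissolve material that was never in solution in the pig.

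Unfrozen digesta carry their own risk, since microbial and wheat enzymes can shorten the polymer, but chilling and prompt reading should limit that. The calibration oils are adequate for checking the instrument. Unlike those oils, however, and probably unlike the control supernatants, β-glucan solutions can thin with increasing shear. Adjusting the speed to suit each sample would therefore distort the diet comparison.

I would measure viscosity on fresh digesta on each collection day, freezing only the portion for dry matter and marker analysis. Keep the accumulating pool on ice, mix it at the end of collection, and centrifuge a coded 20 mL portion at 12,000 × g for ten minutes. With the viscometer checked against the oils, read three separate 0.5 mL loadings at 39°C after the same brief equilibration. Compare all diets at one shear rate, chosen to keep both thin and thick samples within the torque range, and report that rate. The two daily values can then be averaged on the log scale for each pig and period and analysed as planned.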